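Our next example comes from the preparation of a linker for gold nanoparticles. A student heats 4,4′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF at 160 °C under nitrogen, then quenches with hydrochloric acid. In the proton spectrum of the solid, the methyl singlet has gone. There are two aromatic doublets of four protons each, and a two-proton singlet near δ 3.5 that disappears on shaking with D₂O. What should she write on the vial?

She should write biphenyl-4,4′-dithiol. You may remember that these conditions can expel a sulfur and give a dibenzothiophene. That concern arises when the methylthio groups occupy positions 2 and 2′, beside the biaryl bond, where one sulfur can bridge both rings. Hers occupy positions 4 and 4′, at opposite ends of the molecule, so that closure is unavailable. We therefore read the spectrum in the ordinary way. Both methyls are gone, the halves are equivalent, and two exchangeable protons account for two SH groups. She can store her dithiol under nitrogen and carry on.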